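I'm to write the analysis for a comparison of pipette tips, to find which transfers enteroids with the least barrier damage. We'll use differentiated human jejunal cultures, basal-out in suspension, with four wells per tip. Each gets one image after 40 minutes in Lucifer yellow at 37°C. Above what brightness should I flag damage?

A cutoff would make one level stand for one flow, although levels reflect competing flows. Extra protein released from yeast prion aggregates can go unnoticed because they keep taking it back.

Here, cells can deliver dye to the lumen, probably through BCRP, while damage lets it out. Flagging bright lumens could condemn our gentlest tip.

This doesn't appear in every lab's hands, so I'll request a pilot on minimally handled cultures. If they accumulate dye, I need image series: loading at 100 µM for about 30 minutes at 37°C, 90 minutes of observation with calcium, then 30 minutes with excess EDTA. I'll normalise lumen-to-bath ratios to the end of loading, mark nonloaders as unresolved, and place a retention cutoff between the untreated and EDTA populations.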